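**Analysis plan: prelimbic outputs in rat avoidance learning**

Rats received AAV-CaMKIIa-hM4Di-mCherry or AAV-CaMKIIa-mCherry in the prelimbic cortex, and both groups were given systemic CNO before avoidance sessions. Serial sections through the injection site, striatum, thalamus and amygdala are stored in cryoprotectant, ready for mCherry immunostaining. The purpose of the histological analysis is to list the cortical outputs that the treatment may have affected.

The list will be based on the mCherry-only group. Fusion staining will be reported as receptor location, because axons with undetectable receptor can still lose output when their cell bodies are inhibited. Using it to exclude targets could overstate selectivity.

We will first verify comparable serotype, promoter, titer, volume, coordinates and expression time. We will then compare labeled cell bodies by layer and by spread into neighboring cortex. Matched target sections will be stained together and imaged with the same settings.

Targets labeled by either construct will be classed as potentially affected, including those visible only with unfused mCherry. Preferential targeting will be claimed only if both maps support it. No target will be called spared without measurements of transmitter release with and without CNO. If the groups prove poorly matched, we will leave the projection range open.

Evidence that the fusion underreports axons is qualitative and comes from mouse dopamine neurons. We will therefore apply no correction factor, and our own comparison will serve as the check for this preparation.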